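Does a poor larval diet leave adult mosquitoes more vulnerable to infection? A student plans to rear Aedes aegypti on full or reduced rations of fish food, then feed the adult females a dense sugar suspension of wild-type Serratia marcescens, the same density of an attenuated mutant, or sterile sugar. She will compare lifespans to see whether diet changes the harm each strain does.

**1. What produces the survival times she will record?**

Females drink the bacteria with their sugar and die over the following days or weeks. The timing reflects both the strain and what else there is to drink. Separate water prolongs life, modestly with a virulent wild type and far more with at least one weakened mutant.

**2. Why is it not enough to give every cup just its sugar feeder?**

Identical treatment does not cancel an effect whose size differs between strains. The gap she measured would belong to that setup. The effect of larval diet might also vary with water, and a single setup could not tell her whether it does.

**3. What should she run and report?**

She should cross two diets and three feeds with the presence or absence of drinking water, turning six groups into twelve, each in replicate cups. Every infected group is compared with the sterile control sharing its diet and water access. She should then report the diet effect for each strain twice, once with water and once without.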